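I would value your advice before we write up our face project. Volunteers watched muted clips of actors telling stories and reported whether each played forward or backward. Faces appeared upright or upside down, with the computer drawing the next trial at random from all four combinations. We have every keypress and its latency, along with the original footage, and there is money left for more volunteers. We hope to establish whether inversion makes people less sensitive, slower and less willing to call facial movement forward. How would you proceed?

The standard approach is to shuffle every condition together and credit any orientation difference to face processing, but here the shuffling can itself produce differences in bias and speed. An upright face looks normal beside inverted ones, which may encourage the answer "forward". Having to readjust to orientation may also delay inverted trials disproportionately. Your current data cannot separate these possibilities from the effects you care about.

Start by scoring what you have. For each volunteer at each orientation, take the rates of "forward" responses to forward clips (H) and backward clips (F). Apply the inverse cumulative normal, z, to obtain d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, and take logs of the latencies. Compare the criteria with each other and with zero, since a gap could reflect an upright lean toward "forward" (negative c) with no inverted bias at all.

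You can report a sensitivity effect, which should hold under either design. Describe any criterion or latency difference as possibly reflecting response association and switching costs.

Most importantly, spend the remaining money on a blocked control. Present all trials of one orientation, give a break, and then present the other, reversing the order for half the volunteers. Within each block, play equal numbers of forward and backward clips in random sequence. Match footage across orientations and collect answers after each clip ends to equalize exposure. Log blinks, because they improve discrimination and their absence encourages "forward" answers.

If funds allow, assign the new volunteers randomly to this version or a shuffled one, with identical trial counts and exclusion rules. Score them as above, check for block-order effects, and test the design-by-orientation interaction. That test matters because existing support is indirect and the mechanisms are unproven. Differences that shrink reliably under blocking implicate the design, while those that persist are better candidates for face processing. A general preference for "forward" may remain either way.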